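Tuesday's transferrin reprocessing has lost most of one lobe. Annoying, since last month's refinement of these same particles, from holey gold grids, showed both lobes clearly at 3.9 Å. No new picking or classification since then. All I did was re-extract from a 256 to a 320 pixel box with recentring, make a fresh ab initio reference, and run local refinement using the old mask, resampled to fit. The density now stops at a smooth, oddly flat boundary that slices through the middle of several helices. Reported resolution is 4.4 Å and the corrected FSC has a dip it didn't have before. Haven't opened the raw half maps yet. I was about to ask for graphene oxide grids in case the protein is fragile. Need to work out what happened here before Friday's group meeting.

The old mask is almost certainly cutting off that lobe. A fresh ab initio reference has an arbitrary orientation, and recentring can shift things further, so the mask no longer sits on the protein. A flat boundary through helices and a new FSC dip both fit. These same particles gave both lobes last month, so there's no reason to order graphene oxide.

Overlay the mask on Tuesday's input reference and output map in ChimeraX, and see whether its edge follows the cut. Check voxel sizes too, because at unchanged pixel size the mask needed padding from 256 to 320, and stretching it would enlarge it by 25%. Then open the raw half maps. The lobe should be there, though possibly blurred by poor alignment.

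To fix it, run non-uniform refinement on the re-extracted particles without the old mask, using last month's map, correctly padded and filtered to about 15 Å, as the reference. If local refinement is still needed, make a new mask from that result, dilated by about 5 Å with a 10 Å soft edge. I'd expect both lobes back near 3.9 Å.

If the lobe is still missing, check the recentring with a quick 2D classification and re-extract from the original coordinates without it. Last month's map remains good to show on Friday.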